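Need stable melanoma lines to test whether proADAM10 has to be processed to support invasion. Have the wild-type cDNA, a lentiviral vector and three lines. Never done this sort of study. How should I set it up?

Knock out endogenous ADAM10 and compare rescue with wild type and a cleavage-site mutant, since native enzyme would mask the difference.

- Start with whichever line invades well and expresses ADAM10. Make CRISPR pools with two guides and confirm invasion drops. Use inducible shRNA if knockout is poorly tolerated.
- Prepare guide-resistant wild type, a furin-site mutant and catalytically dead E384A, plus empty vector. Scan for other Arg-X-X-Arg motifs, and consider also mutating the upstream prodomain site. Grow plasmids in Stbl3 at 30°C.
- Transduce at an MOI around 0.3 and select pools.
- Check processing, surface levels and substrate shedding in every line you use, since a mutant that resists one line's proteases may be cut by another's. Lyse with 10 mM phenanthroline, because mature ADAM10 degrades itself.
- Run three independent 24-hour Matrigel transwell experiments with proliferation controls, then confirm in a second line.

Failed rescue implicates processing only if the mutant reaches the surface comparably. Successful rescue shows processing is dispensable only if mature ADAM10 is negligible in that line.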